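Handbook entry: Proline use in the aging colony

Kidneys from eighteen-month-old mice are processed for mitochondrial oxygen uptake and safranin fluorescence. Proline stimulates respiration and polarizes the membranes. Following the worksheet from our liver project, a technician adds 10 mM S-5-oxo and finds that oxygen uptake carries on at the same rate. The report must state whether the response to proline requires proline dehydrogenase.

The telling detail is that an inhibitor chosen for liver has been carried over to kidney. S-5-oxo at 10 mM curbs proline respiration in mouse liver mitochondria but leaves kidney respiration practically intact, so this result cannot exclude the enzyme.

1. Switch to tetrahydro-2-furoic acid (THFA) at 2, 5 and 10 mM, because it inhibits dose-dependently in both organs.
2. Use 5 mM proline and 2 mM ADP throughout, because varying proline changes its competition with THFA. Exclude glutamate, malate and succinate, which obscure proline's own contribution.
3. Run liver beside any further S-5-oxo tests, to distinguish a bad stock from a tissue effect. That effect is thinly documented and its cause is unknown.
4. Assay enzyme activity in permeabilized mitochondria at matching inhibitor concentrations, because oxygen uptake is an indirect measure.
5. Challenge the polarization to establish the electron route. It should resist rotenone and atpenin A5 but yield to myxothiazol. If THFA also reduces it, report dependence on proline dehydrogenase despite the S-5-oxo result.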